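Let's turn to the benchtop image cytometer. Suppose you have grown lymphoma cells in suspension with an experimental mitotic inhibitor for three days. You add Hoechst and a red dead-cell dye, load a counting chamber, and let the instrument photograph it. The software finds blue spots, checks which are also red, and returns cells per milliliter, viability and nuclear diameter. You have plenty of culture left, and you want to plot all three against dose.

Ask yourself what a cell must do to enter that table. It must show a blue spot. Drugs that disturb mitosis can leave cells without one, and the red dye may miss them too. Meanwhile, a broken nucleus can be counted several times.

So reload with calcein-AM added, take a brightfield image, and have the software outline calcein bodies without starting from nuclei. Include the red dead cells, flag bodies found only in brightfield, and tally inseparable clumps separately. Now assign each blue spot to the body around it, and call that cell's nucleus intact, fragmented or undetectable.

At every dose, plot total cells, the fragmented fraction, and f, which is cells lacking a detectable nucleus divided by all cells. Put f beside nuclear size, because size describes only the remaining 1 − f.

Could f be large? It can approach a half, though that estimate rests on one compound at high concentration. Check yours by counting bodies blind, expecting f near zero with vehicle. And before you claim the DNA is gone, fix some cells and try another DNA dye.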